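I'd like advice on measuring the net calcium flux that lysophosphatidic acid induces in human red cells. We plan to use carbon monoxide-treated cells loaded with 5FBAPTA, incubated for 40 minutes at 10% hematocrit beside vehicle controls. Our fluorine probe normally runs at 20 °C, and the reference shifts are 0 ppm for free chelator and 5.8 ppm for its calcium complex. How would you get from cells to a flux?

Start by asking whether everything you want to count will resemble your reference. When surroundings alter part of a target, a search for the standard signal returns too little, with no sign of trouble. Plankton ecologists count the symbiont Richelia by its orange glow, yet in certain diatom blooms it fluoresces red, nobody knows why, and its hosts look vacant.

Your orange glow is the 5.8 ppm line. Inside red cells, some calcium-carrying chelator gives a different, much broader signal, probably through binding to hemoglobin. At your probe's usual temperature you would see two clean peaks and conclude that the stimulus is weaker than it is.

The unseen share is around a third of the chelated calcium, on thin evidence, so measure it directly. Wash the incubated cells in calcium-free saline, lyse by freezing and thawing, and acquire relaxed spectra at 37 °C. Fit three peaks, treating both the 5.8 ppm line and the broad one near 7.3 ppm as calcium-bound. Spike with a known amount of the chelator's potassium salt to get total chelator per liter of cells, and multiply by the bound fraction. Subtract the starting value, divide by your 40 minutes, and compare with the vehicle controls.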